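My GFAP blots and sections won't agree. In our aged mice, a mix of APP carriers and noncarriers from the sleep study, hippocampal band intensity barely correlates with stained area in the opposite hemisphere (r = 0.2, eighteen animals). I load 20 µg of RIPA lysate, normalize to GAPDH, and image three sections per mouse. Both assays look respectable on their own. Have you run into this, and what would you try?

My best bet is that both assays work but measure different things. Area reflects how much tissue exceeds a threshold, while your blot reports only the GFAP that RIPA extracts. Also, with eighteen mice, r = 0.2 has a 95% interval of roughly −0.3 to 0.6, so moderate agreement remains possible.

First, plot the data by genotype, marking gel and staining batch. If carriers with established plaques are high only on the blot, both assays could be right. GFAP can build up around plaques and fall elsewhere, leaving total area flat or even below noncarriers, though often it simply rises. Check by keeping only large clusters in your thresholded masks (in Analyze Particles, start at 1400 µm² and tune to exclude isolated astrocytes), then comparing clustered and total coverage by subregion. If no measure separates the genotypes, there may be too little biological spread for a correlation. Then I would check these in order:

- RIPA can leave much of the filamentous GFAP in the pellet. Blot matched proportions of supernatant and pellet from a few high and low staining animals, heating the pellets in 2% SDS. If the pellet's share varies, switch to whole homogenate sonicated in SDS.
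- Both GFAP and GAPDH may be saturated at 20 µg. Run a twofold dilution series of pooled lysate from 20 down to about 1 µg, choose a load in the linear range, and normalize to total protein. Include that pool on every gel.
- Three sections can misrepresent patchy gliosis around plaques. If sections within a mouse vary nearly as much as the mice do, use six to eight evenly spaced through the hippocampus, matching the extent you dissected.
- Area can plateau because hippocampal astrocytes already express plenty of GFAP. Try background-subtracted mean intensity across the whole region, provided the images are unsaturated and share settings.

I'd start with the image reanalysis and dilution series, since neither needs new tissue. If the pellets were discarded, test extraction on a spare hippocampus and keep them in future.

Should the disagreement persist, report the measures separately as RIPA-soluble GFAP and GFAP coverage (total and clustered), keeping your planned primary outcome. An ELISA on the same lysate would inherit any extraction bias.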